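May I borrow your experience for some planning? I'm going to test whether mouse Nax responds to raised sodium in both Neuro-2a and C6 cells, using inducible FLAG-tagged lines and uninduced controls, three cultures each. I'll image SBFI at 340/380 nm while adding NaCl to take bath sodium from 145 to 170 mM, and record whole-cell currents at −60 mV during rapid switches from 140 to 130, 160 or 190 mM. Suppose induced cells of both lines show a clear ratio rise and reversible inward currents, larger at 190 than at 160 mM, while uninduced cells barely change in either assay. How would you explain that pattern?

If attributing this pattern to Nax proved wrong, the likeliest culprit would be the added salt. Raising sodium from 145 to 170 mM adds roughly 50 mOsm, and going from 140 to 190 mM adds roughly 100 mOsm. Shrinkage can concentrate intracellular sodium, stimulate sodium transporters and activate endogenous cation channels. However, uninduced cells experience the same solutions and barely respond. To escape that control, induction would have to create a substantial osmotic response in both a neuroblastoma and a glioma line, visible both in intact cells and under whole-cell dialysis. That is possible but much less likely than sodium passing through the induced channel. An equiosmolar mannitol step would test it if a formal claim of sodium specificity were needed.

The other point those controls cannot see is that an induced, permanently open pathway would also carry more current in higher sodium. From 140 to 190 mM, this could add up to roughly 35% to an existing sodium current. Explaining the response that way requires a standing current about three times the evoked one, together with a proportionate decrease at 130 mM. The planned recordings already reveal both. This would affect the description of gating, while leaving Nax as the route of entry.

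The best explanation is that induced Nax forms a functional pathway for sodium entry that responds to raised extracellular sodium in both neuronal and glial backgrounds. Influx raises the SBFI ratio and produces the inward current at −60 mV, which grows with concentration and subsides on washout. Little change between 130 and 140 mM, followed by a disproportionate rise at 160 and 190 mM, would fit the expected activation threshold near 150 mM. Hypertonicity acting on the host cells alone does not explain the dependence on induction.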